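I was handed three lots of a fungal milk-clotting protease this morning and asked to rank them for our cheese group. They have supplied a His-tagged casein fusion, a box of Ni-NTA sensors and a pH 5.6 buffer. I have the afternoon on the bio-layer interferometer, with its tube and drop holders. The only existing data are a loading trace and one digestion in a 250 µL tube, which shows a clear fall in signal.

I should do the last wash and the digestion in 4 µL drops, after clearing excess substrate in a tube. My buffer is acidic enough to loosen the His tag, so the existing trace probably mixes cutting with loss of whole fusion protein. That would flatter a weak lot most.

Would the same drift follow me into a drop? I expect it to essentially stop, so I must not subtract a tube blank from drop data. The likely reason is that freed tags rebind in the small volume, while untagged fragments still leave.

My order will be a tube baseline, saturating loading, 60 seconds of tube washing, 30 seconds in a clean buffer drop, and then an enzyme drop in its place. I will take the negative slope over about 2 to 10 seconds, subtract the drop blank, and rank the lots at equal loading and a dilution where rate tracks enzyme concentration.

The evidence for level drops comes from short runs in very salty buffer, and rebinding was not tested directly. I will therefore start by checking that buffer and inactivated enzyme stay flat here.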